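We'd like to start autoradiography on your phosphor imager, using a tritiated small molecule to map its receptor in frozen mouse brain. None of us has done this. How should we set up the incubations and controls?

Compare total and nonspecific binding on adjacent sections, and expose them to a tritium-sensitive screen. Standard screens have a protective coating that stops tritium's weak betas, so confirm that an uncoated TR screen is available and fits the imager before you start.

Cut unfixed brains at 10 to 20 µm, keeping thickness constant, thaw-mount onto charged slides, dry and store at -80°C. On the day, bring them to room temperature in the closed box, then preincubate for 15 to 30 minutes in 50 mM Tris-HCl, pH 7.4, with any salts your receptor needs, to remove endogenous ligand.

Incubate for an hour at room temperature with radioligand near its Kd, often 1 to 5 nM. For nonspecific binding, add 10 µM of a structurally different ligand for the same receptor. Your own compound unlabeled will do, but it also displaces off-target binding. Include regions known to be rich and poor in the receptor, and knockout brain if available, since that is the best test of selectivity.

Wash three times for two minutes in ice-cold buffer, dip in cold water to remove salts, and dry quickly in cool air, then overnight with desiccant. The sections touch the screen directly, without film, and damp tissue can ruin it. Erase the screen just before use, include tritium standards in every cassette, and expose for one to two weeks. Unload in dim light and scan immediately at 25 to 50 µm. Scanning largely erases the image, so keep the slides for re-exposure.

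Calibrate against the standards and subtract nonspecific from total binding for each region, using about three sections per condition from each of at least three mice.

Pilot on one spare brain first, comparing total wash times of 2, 6 and 20 minutes and aiming for at least 70% specific binding in a rich region. For high background, wash longer, lower the concentration or add 0.1% BSA. For weak signal, shorten the washes or expose longer.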